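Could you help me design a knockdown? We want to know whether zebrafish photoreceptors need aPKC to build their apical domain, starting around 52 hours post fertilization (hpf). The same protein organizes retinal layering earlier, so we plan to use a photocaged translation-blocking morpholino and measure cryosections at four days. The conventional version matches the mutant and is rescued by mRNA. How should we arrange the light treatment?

Off-target effects are the usual worry, but the mutant match and the rescue give you reasonable cover there. I would think harder about the fact that you are stopping production of something the cells already contain. Whenever you cut off a supply, work can continue until the stock runs down, so function may be lost long after the intervention.

Your retina has been making aPKC for layering. After irradiation, the morpholino must come free and bind, and the old protein probably lingers for many hours more. Uncage just before differentiation and you can expect nearly normal cells, which would suggest, wrongly, that aPKC is dispensable.

Allow nearly a day, and irradiate at about 30 hpf. For photoreceptor polarity proteins, even a 10-hour lead gives little or no phenotype. Although 30 hpf falls within the period you want to protect, layering largely survives, probably on the remaining protein. The exact lag is uncertain, so first confirm that your light dose, given at 5 hpf, reproduces the conventional knockdown. Then pilot 24, 30, 36 and 42 hpf alongside injected, unirradiated siblings, staining some of each group for aPKC at 52 hpf. Choose the latest time that gives a robust apical defect with intact layers.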